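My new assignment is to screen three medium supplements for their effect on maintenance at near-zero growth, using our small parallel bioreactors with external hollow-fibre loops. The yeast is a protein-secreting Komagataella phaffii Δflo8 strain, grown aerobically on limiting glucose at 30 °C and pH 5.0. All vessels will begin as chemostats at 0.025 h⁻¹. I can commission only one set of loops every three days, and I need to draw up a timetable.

Starting everything together looks efficient, but if the first treatment goes onto its loops on day 12, the next two follow on days 15 and 18. All would be beyond five volume changes, and I would be tempted to call them equivalent.

They would not be. This strain's maintenance in a retentostat nearly doubles when the preceding chemostat lasts 18 days instead of 12, while viability and biomass yield decline. I cannot assume the same size of effect on our small rig, but it also retains cells under continuous feed, and I could easily blame the last supplement for its place in the queue.

Holding everything until day 18 would even out the histories at the risk of high maintenance everywhere. The better fix is to count backwards from each loop date, allowing for the batch phase and 12 chemostat days. Controls get the same timing. If a loop is late, I will analyze that vessel separately.

I am booking inoculations three days apart, so that each culture starts retention on its own day 12.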